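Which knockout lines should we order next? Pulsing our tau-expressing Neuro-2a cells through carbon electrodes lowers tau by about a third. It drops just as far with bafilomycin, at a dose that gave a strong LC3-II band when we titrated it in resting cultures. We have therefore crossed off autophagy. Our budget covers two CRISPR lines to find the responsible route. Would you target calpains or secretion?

Titrating in resting cultures is customary, but it cannot show that bafilomycin works during pulsing, which can largely erase the signs of a block. Autophagy is still a candidate, so delay your order.

Run vehicle/sham, bafilomycin/sham and bafilomycin/pulsed dishes, leaving the drug in and lysing as pulsing stops. Normalized LC3-II should rise with the drug and stay high with pulses. If it does and tau still drops, pursue other routes. If it sinks, try ATG7 depletion, also verified during pulsing. Evidence for this interference is limited, so let your own blot decide.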